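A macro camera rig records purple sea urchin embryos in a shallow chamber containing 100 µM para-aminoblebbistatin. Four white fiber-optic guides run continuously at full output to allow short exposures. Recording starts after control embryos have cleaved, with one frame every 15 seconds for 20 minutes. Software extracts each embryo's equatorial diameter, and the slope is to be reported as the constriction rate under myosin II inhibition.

Start with what produces the slope. The rate, v = −ΔD/Δt for diameter D, reflects myosin activity during that interval. It represents inhibited constriction only while the block holds.

That condition depends on illumination. Despite the drug's photostable reputation, 5–7 minutes of such light can release embryos without washout. Their contractile proteins are already at the equator, and division can go to completion.

With continuous lamps, exposure equals elapsed time, regardless of shutter speed. This recording delivers 20 minutes, roughly three to four times an exposure that can cause release. Its slope may therefore measure recovery.

It follows that each inhibited time point needs previously unlit embryos. Keep the culture dark, withdraw 200–300 µL at intervals, photograph briefly in dim transmitted light, and discard each sample. Calculate v from successive mean diameters. Reserve the bright rig for filming deliberate release.

No safe exposure can be derived, because the threshold is unknown and the evidence is qualitative. Test several durations against treated siblings held dark at the same temperature, watching for chamber heating.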